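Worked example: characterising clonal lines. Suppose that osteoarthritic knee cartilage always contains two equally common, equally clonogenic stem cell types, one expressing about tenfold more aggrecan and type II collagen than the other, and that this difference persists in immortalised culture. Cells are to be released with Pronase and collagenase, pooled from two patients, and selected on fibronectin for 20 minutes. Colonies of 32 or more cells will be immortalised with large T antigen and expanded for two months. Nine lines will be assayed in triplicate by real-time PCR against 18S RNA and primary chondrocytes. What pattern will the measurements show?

Let's follow the two cell types from the cartilage to the Ct values. Digestion leaves some cells in undigested matrix, and the twenty minutes on fibronectin discards those that adhere slowly. Either step could favour one type, but it would take a bias of roughly five to one to give even a one-in-five chance of missing the other among nine lines. Nothing given suggests that, and rapid adhesion is a way of enriching cartilage progenitors generally. The 32-cell threshold then removes poor dividers, which should affect equally clonogenic types alike.

Pooling raises the possibility that high and low lines simply represent the two patients. Here, though, each patient contributes both types in equal proportions, so even if one donor supplied every colony, both types should appear. Donor differences could broaden the groups, but would have to approach tenfold to obscure or imitate them. Genotyping the lines would reveal their origins if needed.

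Each separately picked colony next passes through immortalisation and two months of expansion. Large T antigen and monolayer growth can lower cartilage gene expression considerably, but your premise is that the difference persists. Extraction and reverse transcription lose some RNA, which 18S largely corrects for, and any variation in 18S is likely to be small beside tenfold. Dividing by the same primary chondrocyte value rescales all the lines without altering their separation.

You should therefore see two groups of lines, with aggrecan and type II collagen high together in one and about tenfold lower in the other, a gap of roughly 3.3 normalised cycles. Triplicates should cluster much more tightly than that. A five-to-four split is likeliest, splits of six to three or closer occur about 82% of the time, and the chance of all nine being one type is only 0.4%. Both groups may well lie below primary chondrocytes, particularly for type II collagen.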